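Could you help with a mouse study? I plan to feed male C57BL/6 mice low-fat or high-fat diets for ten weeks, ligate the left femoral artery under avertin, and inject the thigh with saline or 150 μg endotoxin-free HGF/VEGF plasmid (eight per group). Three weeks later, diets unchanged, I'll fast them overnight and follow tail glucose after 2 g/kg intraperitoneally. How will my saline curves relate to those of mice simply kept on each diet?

Your saline curves should look much like those of age-matched mice simply kept on each diet for thirteen weeks and tested the same way. Low-fat mice should peak at roughly 15–30 minutes and be close to baseline by two hours. High-fat mice should start somewhat higher, peak higher and often later, and remain elevated at two hours, giving a clearly larger area under the curve.

Surgery can disturb glucose handling, but to shift these curves it would have to leave the mice inflamed, underweight or immobile three weeks later. The anaesthetic wears off within hours, and the stress response and dip in feeding normally pass within about a week. C57BL/6 mice also have good collateral vessels, so they generally regain use of the leg and much of its blood flow by then. Recovery may be slower on high-fat food, but a partial deficit in one limb is small beside the whole-body insulin resistance from the diet. Your plasmid groups undergo the same operation, so the saline groups are the right baseline for judging treatment.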